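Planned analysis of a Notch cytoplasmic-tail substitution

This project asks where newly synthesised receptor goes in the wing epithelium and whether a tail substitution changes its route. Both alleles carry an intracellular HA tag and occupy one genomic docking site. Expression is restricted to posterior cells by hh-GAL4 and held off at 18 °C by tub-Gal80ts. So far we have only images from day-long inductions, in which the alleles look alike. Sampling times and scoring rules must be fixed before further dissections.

Rationale. Prolonged expression fills every stage of the route at once and can conceal a transport defect. We will begin at two hours of induction. Although discs might be presumed negative then, solitary cells in the driver's domain can already contain visible Notch, still held in the endoplasmic reticulum (ER). Their separation makes it possible to assign signal to one cell.

Induction. Larvae will spend two hours at 29 °C. One batch will be fixed directly, and the others will go back to 18 °C. A pilot will set the final duration, which will be reduced if labelling is confluent and increased if it is absent.

Imaging. We will survey the whole posterior domain at high magnification and record each positive cell from apex to base. Surface views alone could overlook the initial pool. Anterior cells will supply the background level.

Scoring. Locations will be assigned by markers, particularly because early ER puncta can look endosomal.

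| Time back at 18 °C | Expected location | Reference |
|---|---|---|
| 0 h | Puncta encircling the nucleus | Calnexin |
| 1 h | Golgi above the nucleus | Golgin84 |
| 2 h | Whole apical face | Endogenously tagged Notch |
| 4 h | Endosomes and nucleus in addition | Rab5, Rab7, DNA stain |

Decision rules. A series will be accepted only if the control allele advances in this order. A defect will be called when the substituted receptor consistently remains in a compartment that the control has left. Nuclear HA will be read as suggesting cleavage, without requiring target gene expression. Membrane clearance will be assessed separately, using about 14 hours of induction and 28 hours of chase.

Scope. The schedule comes from narrow, qualitative experience, and our control will serve as its check. We will assume no particular fraction of responding cells. Indistinguishable series will argue against a gross defect while leaving small kinetic differences unresolved.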